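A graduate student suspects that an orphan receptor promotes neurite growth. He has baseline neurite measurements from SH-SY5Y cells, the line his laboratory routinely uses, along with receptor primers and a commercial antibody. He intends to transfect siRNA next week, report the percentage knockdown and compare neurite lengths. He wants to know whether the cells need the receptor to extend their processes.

Question 1. The usual approach is to take a familiar line and validate knockdown afterward, which leaves the starting abundance unknown. Why does that matter?

Answer. If the receptor is barely expressed, siRNA will probably produce either nothing or an off-target effect. Validation may still look convincing, because relative qPCR assigns the control a value of one at any abundance, and antibodies can detect unrelated proteins. A published knockdown can share both weaknesses.

Question 2. What should he do before booking the experiment?

Answer. He should collect untreated or vehicle controls from several SH-SY5Y RNA-seq studies unrelated to his receptor, as these were not selected for a finding about it. He should record any additional treatments or doubts about cell identity. For each sample, parts per million equals 1,000,000 × receptor value / protein-coding total. The modest housekeeping gene TBP provides a comparison and shows whether the sample is sensitive enough for a zero to count. Because counts, FPKM and TPM handle length differently, only orders of magnitude should be compared. Values consistently under about one part per million should change his plan immediately, and they deserve more weight than a single functional paper.

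Question 3. What would justify starting, and what would make the result believable?

Answer. He needs clear expression in his own cells. He should test his stock and other candidate lines with intron-spanning primers, using positive, no-reverse-transcriptase and no-template controls, and calculate 2^−(Ct receptor − Ct TBP). A raw Ct in the mid-thirties, or five or more cycles later than TBP, is an approximate warning. Protein should be checked with an antibody validated on positive and negative lysates. If his assay involves differentiation, he should test that condition, since convincing induction overrides public baselines.

Without expression, he should switch lines or compare overexpression with empty vector, which tests only whether the receptor can promote growth. A believable knockdown requires protein loss, matching effects from independent siRNAs and rescue with a resistant construct.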